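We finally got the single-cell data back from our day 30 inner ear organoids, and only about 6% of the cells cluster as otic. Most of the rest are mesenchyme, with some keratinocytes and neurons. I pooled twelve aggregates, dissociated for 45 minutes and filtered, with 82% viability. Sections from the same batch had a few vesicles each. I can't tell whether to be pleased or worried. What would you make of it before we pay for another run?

I'd be cautiously pleased. These aggregates normally make plenty of mesenchyme, epidermis and neurons, and 6% otic is plausible for whole aggregates with a few vesicles each. Your viability is acceptable, and few or no hair cells is expected at day 30.

Before paying again, stain the existing sections for PAX2 or PAX8 with SOX10 and E-cadherin. Count otic cells as a fraction of all nuclei at evenly spaced levels through several aggregates, including levels without vesicles. That separates the main possibilities:

- If the sections also give roughly 5 to 10%, which is my bet, the data reflect the culture. You only need enrichment if you want more otic cells.
- If they give much more, you probably lost epithelium during dissociation, since mesenchyme releases easily while vesicles stay intact and get filtered out. Cut the aggregates open, triturate every ten minutes, and give anything left on the strainer fresh enzyme.
- If few vesicles stain as otic, or most aggregates have none, induction needs work. Titrate BMP4 from 0 to 20 ng/mL, since lots vary in potency, aiming for an outer epithelium about 36 µm thick on day 3. That target may not hold in every lab or format, so check it by comparing PAX8 around day 12 and otic vesicles around day 21.

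In the data you have, confirm that the cluster coexpresses EPCAM, PAX2, FBXO2 and OC90, since SOX10 alone also marks neural crest and glia. Check whether your mitochondrial cutoff removed epithelial cells, too. Then look at the absolute number: 6% of 8,000 cells is 480, enough to establish identity but thin for rare subtypes.

If the next run is about otic cells, I'd trim away mesenchyme and enrich for EPCAM by sorting or beads, accepting that keratinocytes will come along. Rehearse this once with flow cytometry as the readout, and keep an unsorted sample if composition matters. If sorting costs too many cells, dissect out the vesicle-rich regions instead.

Keep any remaining aggregates growing. If hair cells are the goal, spend the money around day 60 or later, once a sibling aggregate stains for MYO7A.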